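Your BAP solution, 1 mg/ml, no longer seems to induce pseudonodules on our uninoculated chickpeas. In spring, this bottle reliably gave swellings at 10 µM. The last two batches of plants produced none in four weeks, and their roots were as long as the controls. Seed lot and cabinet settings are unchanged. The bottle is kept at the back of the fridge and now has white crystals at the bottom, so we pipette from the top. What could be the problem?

The BAP has most likely crystallised out in the cold, so the liquid you pipette from the top is well below 1 mg/ml. The normal root length supports this, because 10 µM BAP should clearly shorten roots. BAP is chemically quite stable, so degradation is much less likely.

I'd replace the bottle or make a fresh stock:

- Dissolve 50 mg of BAP completely in about 1 ml of 1 M NaOH, then bring it to 50 ml with water while stirring. If it clouds, add more NaOH dropwise.
- Filter-sterilise it, keep small dated aliquots at 4 °C, and replace them every month or two.
- Add 2.25 ml per litre for 10 µM, mixing as you go. Check the final pH and give the controls the same amount of solvent.

If crystals keep returning, make a 10 mg/ml stock in DMSO, freeze single-use aliquots at −20 °C, and use 225 µl per litre. With either stock, bring it to room temperature and hold it up to the light before pipetting.

You may be able to rescue the old bottle by warming it to about 37 °C and adding a little NaOH until it clears. However, removing the weak liquid has left extra BAP behind, so it could end up stronger than the label says. I wouldn't use it where the dose matters.

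To confirm the cause without waiting another month, grow about six seedlings each with solvent alone, the old liquid at your usual dilution, and fresh BAP at 10 µM. Take the old liquid before warming the bottle. Within about a week, fresh BAP should give shorter, thicker roots with fewer laterals, while the other two groups look alike. You can start your next real batch alongside this test.

If fresh BAP also does nothing, check the dilution and whether watering is flushing it out. If roots shorten but never swell, check for extra nitrate in the feed and try 1, 5, 10 and 20 µM.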